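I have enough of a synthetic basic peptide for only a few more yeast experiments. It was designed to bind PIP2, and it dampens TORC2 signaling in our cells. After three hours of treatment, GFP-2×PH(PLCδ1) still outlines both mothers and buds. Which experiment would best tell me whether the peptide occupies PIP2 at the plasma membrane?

Bring PIP2 down partway first, because at normal levels the tightly bound reporter probably keeps competitors off the lipid. Induce myristoylated PI3K p110α until labeling is intermediate, avoiding the overly strong CAAX version. Count outlined cells with and without peptide, and do the same with kinase-dead enzyme. A bigger loss with active enzyme supports reduced PIP2 availability. Then check for extra growth inhibition with soluble p110α, which cells normally tolerate. Only neomycin underpins this strategy, so run it alongside, and measure total PIP2 before claiming sequestration.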